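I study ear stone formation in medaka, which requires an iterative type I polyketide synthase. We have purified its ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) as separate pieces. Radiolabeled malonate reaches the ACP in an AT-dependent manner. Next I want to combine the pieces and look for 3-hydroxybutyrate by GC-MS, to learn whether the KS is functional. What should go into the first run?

A missing product peak can come from a perfectly active KS, because a detached ACP may load well yet fail to support condensation. Your labeling therefore cannot validate the carrier. Give *E. coli* holo-ACP, which naturally works untethered, its own tubes in the first run. Evidence for this substitution comes from a single bird synthase, but it is cheap and can succeed where adjusting conditions fails.

Confirm KS priming and loading of both carriers. Combine 100 µM of either holo-ACP with 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in phosphate at pH 7.5. After three hours at room temperature, hydrolyze in 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, silylate and compare with a standard. Cerulenin or omission of KS should suppress the peak.

Product with only the bacterial carrier establishes a working KS and points to the medaka ACP. Two blanks settle nothing, so then test the KR on each acetoacetyl-ACP and try the full-length enzyme.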